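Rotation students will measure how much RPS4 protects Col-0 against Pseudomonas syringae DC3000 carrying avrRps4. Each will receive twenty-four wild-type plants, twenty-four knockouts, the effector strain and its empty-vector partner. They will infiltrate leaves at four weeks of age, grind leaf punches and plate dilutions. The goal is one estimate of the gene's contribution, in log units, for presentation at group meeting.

1. Divide plants between 22°C and 24°C from sowing. Using 22°C alone conceals the phenotype, partly because SNC1 compensates, whereas at 24°C the knockout is fully susceptible and wild type resists.
2. Keep both groups, because labs obtain different results and ours need checking.
3. Match humidity and light, and repeat in swapped chambers, to isolate temperature.
4. Subtract effector log counts from empty-vector log counts, which gives each genotype's protection.
5. If the shift appears, present wild-type minus knockout protection at 24°C as your estimate, with the 22°C result beside it.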